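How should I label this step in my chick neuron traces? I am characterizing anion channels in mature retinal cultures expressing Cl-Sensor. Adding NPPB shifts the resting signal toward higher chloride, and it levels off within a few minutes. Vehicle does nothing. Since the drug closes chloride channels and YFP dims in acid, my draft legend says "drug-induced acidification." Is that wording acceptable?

Not yet, because chloride may really have risen. NPPB can depolarize neurons, increasing entry through unblocked routes whenever voltage is positive to the chloride reversal potential. Repeat the application with gluconate replacing all but about 8 mM of external chloride. If the step vanishes, influx is the likely explanation. If it survives, suspect pH or optics. Include a pH indicator, since substitution can shift pH too. Then record NPPB alone in current clamp. The voltage explanation remains unproven, so also see whether holding voltage fixed prevents the step.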